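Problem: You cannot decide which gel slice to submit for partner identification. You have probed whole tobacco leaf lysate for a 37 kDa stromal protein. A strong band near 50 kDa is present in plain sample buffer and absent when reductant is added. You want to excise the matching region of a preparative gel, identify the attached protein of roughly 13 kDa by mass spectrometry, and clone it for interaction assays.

The customary move is to cut at the shifted band and search the results for a protein of the missing mass. This assumes that the band contains your target. The Rubisco large subunit (RbcL) fills the 50–55 kDa region, and its nonspecific antibody signal can rise without reductant, so it can mimic a reducible complex. The slice will yield a list of proteins either way. The arithmetic is no safeguard, since any 35–45 kDa target plus a thioredoxin-sized partner lands near RbcL.

Suspect RbcL first, and hold the submission until you have done the following.

1. Prepare reduced and unreduced aliquots of one extract. If your claim concerns the living leaf, trap thiols first by acid extraction and alkylation. Surviving this treatment does not identify a band.
2. Stain the membrane for total protein and overlay the antibody image. Provisionally count a band with the position and shape of RbcL as background.
3. Run the decisive control, which is a target knockout **without reductant**. A band that persists is off-target. A reduced control cannot answer the question. If you have no knockout, probe unreduced lanes with preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco.
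4. Compare the monomer between aliquots. A strong extra band with no monomer loss favors background, although forms can transfer and be detected differently.
5. Look for partners only after showing that the band contains the target.

Meanwhile, record the band as possible nonspecific detection of RbcL that was not interpreted as a form of the target. Your protein may still form disulfides, so inspect the uncropped blot at high sensitivity for other species, and look for a slightly faster monomer that reduction removes.

Evidence for this artifact is narrow, its mechanism is unknown, and its assignment to RbcL lacks independent confirmation. A real complex could also comigrate with RbcL, so let your controls decide.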